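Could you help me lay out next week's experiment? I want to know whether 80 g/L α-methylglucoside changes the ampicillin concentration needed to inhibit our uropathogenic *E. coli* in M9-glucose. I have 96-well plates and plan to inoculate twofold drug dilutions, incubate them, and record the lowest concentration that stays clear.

Your endpoint is turbidity with the drug still present, so ordinary broth microdilution is suitable. These media cause trouble when washed ampicillin survivors are counted on LB agar. At least one strain then reads about 50-fold low from M9-glucose but matches imaging with the additive, inflating the apparent protection. That work calls for most probable number counts in drug-free medium. Yours involves neither washout nor recovery on agar.

1. Prepare twofold dilutions of fresh ampicillin in each medium.
2. Inoculate to about 5 × 10⁵ cells/mL from cultures grown in the matching medium.
3. Include drug-free growth controls and uninoculated blanks.
4. Incubate covered at 37 °C. Set a reading time for each medium at which its growth control is clearly turbid, since the additive slows growth.
5. Record the lowest clear concentration and repeat with three independent cultures. A single twofold step is within normal assay variation.

Run the assay as you proposed, and report the minimum inhibitory concentration and reading time for each medium.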